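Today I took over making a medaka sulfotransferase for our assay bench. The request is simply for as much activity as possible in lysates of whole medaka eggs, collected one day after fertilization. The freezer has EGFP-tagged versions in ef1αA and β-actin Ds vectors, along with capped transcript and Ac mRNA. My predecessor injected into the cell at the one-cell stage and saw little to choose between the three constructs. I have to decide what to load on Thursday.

I should load the ef1αA plasmid with Ac mRNA and inject it into the yolk. That ought to give about three and a half times the activity I would get by aiming at the cell. The usual aim makes sense when the embryo itself must express the gene, but my tube will contain the whole egg.

My predecessor's tie holds only for cytoplasm. Neither β-actin nor capped transcript improves much, if at all, in yolk, so the promoter matters as soon as I move the needle.

On Thursday I'll give each one-cell egg 2–4 nL containing plasmid at 10 ng/µL and Ac mRNA at 100 ng/µL. Survival will be a bit lower, so my usual 80 eggs become 100. After a day at 28°C, I'll crush the fluorescent ones with their yolk, 40 to 50 µL of buffer, then spin and assay against uninjected lysate.

The gain is not established for this enzyme. I'll run the constructs at both sites once and let sulfotransferase activity settle it.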